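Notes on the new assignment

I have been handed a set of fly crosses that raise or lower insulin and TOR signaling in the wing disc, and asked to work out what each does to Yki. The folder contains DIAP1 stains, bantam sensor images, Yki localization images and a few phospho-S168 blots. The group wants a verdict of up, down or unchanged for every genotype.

The usual route would be to score these markers directly, but that could mislead me in both directions. High TOR lowers DIAP1 and bantam without detectable Yki loss. Both protect against apoptosis, so one death-promoting response could explain their agreement. Low TOR makes Yki more nuclear and less phosphorylated while its binding and output drop.

My priority is therefore transcription. I will cross in fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer reporter, with Yki knockdown to prove that each can fall. I cannot trust ex-lacZ alone, since it can miss TOR inhibition at 25°C yet respond with stronger GAL4 induction at 29°C.

Next I will compare DIAP1 protein with diap1 transcription. Less protein with steady reporters suggests a route around Yki. I will read localization and S168 only beside the reporters, scoring the pouch separately because unproductive nuclear accumulation does not seem to extend to hinge, body wall, eye or leg.

Conflicts call for chromatin immunoprecipitation with IgG, unrelated-locus and Yki-knockdown controls. I should budget 150–200 discs per genotype and expect just two- to threefold enrichment at diap1 normally, which strong TOR inhibition may roughly halve. To get enough inhibited tissue, I will induce inhibition throughout grown discs 8–10 hours before dissecting.

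High-TOR discs also need active caspase staining, because death can conceal extra growth. I will restore DIAP1, bantam or both at levels that cause no overgrowth alone and look for substantial enlargement.

I will write "down" only when reporters fall, ideally with reduced occupancy and unchanged unrelated genes. Where I have only DIAP1 and the sensor, I will report those decreases and say that high TOR favors a Yki-independent explanation. That interpretation rests on thin, mostly qualitative negative evidence, and the mechanism is unknown, so my own controls must support each verdict.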